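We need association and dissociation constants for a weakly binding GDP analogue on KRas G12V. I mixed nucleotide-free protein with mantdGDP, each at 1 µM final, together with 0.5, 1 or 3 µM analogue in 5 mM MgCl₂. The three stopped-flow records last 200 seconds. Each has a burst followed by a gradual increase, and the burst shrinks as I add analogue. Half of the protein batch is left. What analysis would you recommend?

Use some of that batch to record mantdGDP binding without analogue. The gradual increase looks like probe replacing analogue, but empty KRas can produce one by itself, as though 20–30% were slowly leaving a non-binding state. Fitting only two binding reactions credits this to the analogue. That should inflate its on-rate and, if conversion is slower than replacement, depress its off-rate. The state is inferred and the biases are predicted, so let your control decide.

1. Record 1 µM protein with 1 µM probe for the whole 200 seconds in the same buffer.

2. Fit this to one-step binding by numerical integration, and look for a rise beyond the fitted curve. Equimolar binding has a hyperbolic tail anyway, so a good double-exponential fit tells you nothing.

3. Set up R + M ⇌ RM and R + C ⇌ RC, where R is competent KRas, M is probe and C is analogue. If the control showed an extra rise, add non-binding protein through N ⇌ R, with forward rate ka and reverse rate kb.

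4. In that case, start with a fraction f = ka/(ka + kb) as R and the remainder as N. Use f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹ as adjustable guesses. Fix the probe's off-rate near 10⁻⁴ s⁻¹, which these records cannot determine.

5. Fit all four records with shared constants and signal = offset + scale × [RM]. The control constrains conversion, while the concentration series constrains the analogue's rates. Calculate its Kd as koff/kon.

One parameter set should describe everything, and a weak analogue should barely change the plateau. Also try GDP as competitor. It lowers the plateau and hardly dissociates, so any remaining slow phase is not replacement. If conversion and replacement have similar rates, confirm the off-rate by displacing prebound analogue with saturating probe.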